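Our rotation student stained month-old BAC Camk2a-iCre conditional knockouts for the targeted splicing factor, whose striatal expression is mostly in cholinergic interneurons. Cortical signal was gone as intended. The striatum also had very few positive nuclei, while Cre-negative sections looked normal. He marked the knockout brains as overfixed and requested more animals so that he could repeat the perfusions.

Sparse staining is what this cross should produce. Besides projection neurons, the driver hits about four in five striatal cholinergic interneurons, so efficient excision means roughly 80–90% fewer positive nuclei without any cell death.

Before using more mice, he should co-stain spare sections for choline acetyltransferase (ChAT) and count both markers per square millimeter in matched fields. Normal ChAT density, with most of those cells lacking the factor, supports deletion in living interneurons. Those percentages are thinly documented, so he should confirm targeting with a ChAT-stained reporter cross.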